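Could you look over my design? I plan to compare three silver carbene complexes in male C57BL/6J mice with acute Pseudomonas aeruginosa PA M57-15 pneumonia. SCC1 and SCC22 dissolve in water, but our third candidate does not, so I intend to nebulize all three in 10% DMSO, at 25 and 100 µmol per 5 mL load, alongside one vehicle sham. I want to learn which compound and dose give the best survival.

Each survival figure will come from mice that inhale a compound and its vehicle together, so it describes that combination. In 10% DMSO, SCC1 and SCC22 give less benefit as the dose rises, whereas in water their benefit holds or grows. At your top dose, expect roughly 70 percentage points over sham in water, but about 20 or none in DMSO. You could easily discard a good dose.

The likely cause is an interaction between DMSO and dose, which a drug-free sham cannot cancel, although differences in cohorts and inocula between runs could explain part of the gap. Here is my plan.

1. Dissolve SCC1 and SCC22 in sterile water at both doses. Water is workable, though not proven superior side by side, and either vehicle can lead at low doses.
2. Dissolve the third candidate in DMSO, then try diluting with water to the lowest percentage that keeps its top dose dissolved. Use that percentage for both doses.
3. Run a concurrent infected sham for each vehicle. If a drug-free vehicle needs tonicity to nebulize, add 1 mM Na2HPO4 and 0.2 mM KH2PO4.
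4. Calculate benefit as treated survival minus survival in the matching sham.
5. If the third candidate's benefit falls with dose, check its toxicity in airway cells, then try a DMSO-free formulation, such as nanoparticles, before dropping it.

A single ranking of all three needs a preliminary experiment. Run SCC1 at low and high doses in both vehicles, each with its sham, using one cohort and one inoculum. At each dose, subtract benefit in water from benefit in DMSO. The vehicles are comparable only if both confidence intervals exclude a gap that would change your choice.

For this run, rank SCC1 against SCC22 in water and report the third candidate separately.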